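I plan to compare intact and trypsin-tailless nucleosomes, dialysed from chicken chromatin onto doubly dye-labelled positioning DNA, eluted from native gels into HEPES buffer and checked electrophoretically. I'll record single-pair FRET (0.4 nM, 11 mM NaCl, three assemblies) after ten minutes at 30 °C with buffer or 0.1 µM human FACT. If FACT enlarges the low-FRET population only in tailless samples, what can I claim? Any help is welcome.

A larger low-FRET population means that the labelled DNA segments have moved apart in more particles, as happens when nucleosomal DNA uncoils. Could gel elution have produced the difference by damaging particles or selecting unusual ones? It would have to leave tailless nucleosomes migrating normally yet newly responsive to FACT. That is unlikely, since native elution is gentle, both types go through it, and wrapping fluctuations re-equilibrate within seconds. Particles that had fallen apart would show up in your electrophoretic check, and any already open would be counted in the buffer control against which you measure FACT's effect.

If the increase holds across your three assemblies, you can claim that removing the histone tails allows human FACT to open nucleosomal DNA in the labelled region, whereas intact nucleosomes show no detectable opening under these conditions. Because trypsin clips all four core histones, the conclusion applies to the tails collectively: they restrain FACT-dependent nucleosome unfolding.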